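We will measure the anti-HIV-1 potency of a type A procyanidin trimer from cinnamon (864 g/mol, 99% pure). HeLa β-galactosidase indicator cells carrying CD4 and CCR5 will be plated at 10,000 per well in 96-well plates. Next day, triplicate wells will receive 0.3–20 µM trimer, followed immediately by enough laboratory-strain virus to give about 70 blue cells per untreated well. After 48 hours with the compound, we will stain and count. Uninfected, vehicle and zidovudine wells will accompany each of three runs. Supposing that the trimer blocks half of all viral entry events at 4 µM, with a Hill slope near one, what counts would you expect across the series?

An indicator cell meets the trimer just before the virus, so the compound is present during the first hours, when most attachment and fusion occur. A successfully infected cell then spends roughly a day integrating the viral genome and making Tat, which switches on β-galactosidase. With about 70 events among at least 10,000 cells, double hits are rare and counts should track successful entry. Gradual oxidation of the trimer in medium matters little once entry is over.

The cell nevertheless remains exposed for 48 hours, and injury could remove it or suppress its reporter, mimicking protection. The top dose, however, is only about 17 µg/mL, a modest exposure for a poorly permeant polyphenol in ordinary serum-containing medium. Rivalling the entry effect would require disabling around half the cells at 4 µM, which is unlikely. A parallel viability reading at 20 µM would confirm this.

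Counts should therefore follow approximately 70/(1 + C/4), with C in µM. That gives about 65 blue cells at 0.3 µM, 56 at 1 µM, 47 at 2 µM, 35 at 4 µM, 20 at 10 µM and 12 at 20 µM. Vehicle wells should stay near 70, with uninfected and fully inhibitory zidovudine wells near background.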